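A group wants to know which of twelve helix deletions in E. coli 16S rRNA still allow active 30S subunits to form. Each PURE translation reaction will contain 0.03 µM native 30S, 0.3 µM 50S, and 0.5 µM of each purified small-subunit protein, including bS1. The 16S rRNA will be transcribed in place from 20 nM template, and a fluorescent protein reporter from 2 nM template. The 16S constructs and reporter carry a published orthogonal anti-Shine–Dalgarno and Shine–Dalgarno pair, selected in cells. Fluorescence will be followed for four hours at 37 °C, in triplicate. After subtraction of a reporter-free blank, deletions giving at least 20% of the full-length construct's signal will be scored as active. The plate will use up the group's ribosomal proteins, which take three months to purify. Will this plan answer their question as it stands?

A deletion's score is meaningful only if the fluorescence comes from subunits built on the transcribed 16S rRNA. The supply of parts looks reasonable, with bS1 included and 50S in tenfold excess over native 30S, and four hours allows an ordinary reporter to mature. However, unmodified rRNA assembling without the cell's biogenesis factors generally makes active subunits inefficiently. Even the full-length construct may yield no more than the 0.03 µM of native 30S already present.

Will those native subunits ignore the reporter? The orthogonal pair was selected in cells, where thousands of natural messages compete for wild-type ribosomes and a mismatched one gets little attention. In these reactions the reporter is the only message, and it accumulates for hours. Shine–Dalgarno pairing helps initiation but is not essential, particularly with bS1 available to recruit RNA. Otherwise idle native subunits could therefore translate the reporter appreciably, starting before any new subunits have assembled. Results on such leak are mixed, however, and some labs detect none.

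The reporter-free blank cannot reveal this, because it makes no fluorescent protein by either route, and triplicates would merely reproduce the error. Suppose native subunits contribute 30 units and full-length transcripts add 70. A completely dead deletion then scores 30% and passes. Indeed, dead constructs pass whenever the native contribution reaches a quarter of the contribution from new full-length subunits. All twelve deletions could look tolerated, and with no known inactive construct on the plate, a shared floor could not be distinguished from partial activity.

The size of this background is uncertain, but it is too plausible to risk three months of protein on, and the plan should not run as it stands. The group should first spend a few reactions comparing full-length 16S with a severely truncated, certainly inactive version, both with reporter and native 30S, so that the demand on transcription is similar. Only if full-length stands far enough above that control to resolve a fifth of the difference should the plate proceed, with the inactive control included and subtracted before the 20% threshold is applied.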